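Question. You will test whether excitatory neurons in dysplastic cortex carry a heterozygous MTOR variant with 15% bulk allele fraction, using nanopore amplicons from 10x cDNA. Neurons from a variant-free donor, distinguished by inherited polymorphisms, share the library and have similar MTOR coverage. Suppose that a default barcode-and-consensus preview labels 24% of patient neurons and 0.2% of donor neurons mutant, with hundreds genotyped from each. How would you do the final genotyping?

Model answer. Calling a minority from many observations invites inflation, because errors on ordinary cases accumulate. In nuclear genotyping, barcode matching and consensus can produce excess mutants, possibly through chimeras or tag errors. Carrier types then have to be established from molecules also seen in short reads.

That explanation requires normal nuclei to be miscalled often enough to account for the signal. Here the donor neurons measure that rate, having shared the amplification, sequencing and analysis at similar coverage. It is less than a hundredth of the patient's rate, which also fits the 15–30% expected from bulk DNA.

I would use the default barcode matching and consensus calling, and report that the patient's excitatory neurons include carriers.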